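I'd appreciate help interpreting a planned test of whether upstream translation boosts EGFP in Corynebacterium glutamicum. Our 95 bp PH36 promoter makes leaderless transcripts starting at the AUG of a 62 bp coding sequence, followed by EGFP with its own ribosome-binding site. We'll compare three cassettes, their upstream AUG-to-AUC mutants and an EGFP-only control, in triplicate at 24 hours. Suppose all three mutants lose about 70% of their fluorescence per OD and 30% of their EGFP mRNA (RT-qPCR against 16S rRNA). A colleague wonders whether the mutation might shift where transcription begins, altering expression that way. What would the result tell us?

Your colleague's idea turns on which base changes. The start site is chosen mainly by its distance from the −10 element and a preference for an initiating purine. AUG to AUC changes position +3, leaving the promoter, spacing and initiating A intact, so a substantial shift is unlikely. Even a shift of a nucleotide or two would leave EGFP's ribosome-binding site, dozens of bases downstream, in the transcript. It would be a poor explanation for a 70% loss in all three cassettes, although 5′ RACE could check it.

The lower mRNA level also deserves thought, but it is too small to explain the result. With 30% of the fluorescence from 70% of the message, output per transcript falls to roughly 43%. The mRNA loss itself is what you might expect when fewer ribosomes protect a transcript, though a modest transcriptional effect could contribute.

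I would read this as good evidence that upstream translation boosts EGFP, about 3.3-fold overall and roughly 2.3-fold per mRNA. Translational coupling is the likely explanation, though the test won't distinguish unfolding of the ribosome-binding site from reinitiation. The EGFP-only control will show the practical gain over the simple construct.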